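Dear colleague,

A hurried reader of sodium channel recordings can find a current that isn't there. With an accessory protein, the channel Nav1.9 gives a brief surge when the voltage steps back down. But a slower current, probably from channels reopening, flows even without that protein. Take the largest value in the trace, and you may report a surge anyway.

Seaweed chemists can be similarly deceived. Calcium precipitates alginate, so they weigh the calcium pellet as alginate, yet a mild extract containing very little still gives a pellet of other things. The mechanisms differ, but in both the expected trigger produces a response from more than one source.

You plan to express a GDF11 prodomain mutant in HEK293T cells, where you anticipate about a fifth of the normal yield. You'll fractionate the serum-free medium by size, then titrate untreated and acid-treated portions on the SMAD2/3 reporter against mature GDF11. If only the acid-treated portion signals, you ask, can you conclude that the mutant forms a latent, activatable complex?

You too would be identifying something by its trigger, which invites counting everything else that the trigger sets off. Acid is your voltage step or calcium, and the host proteins in your fractions may supply the slow current. Such preparations can signal after acid without expressed ligand. Latent TGFβ is one candidate, and a pH artifact another. With low expression, you could mistake a dead mutant for a latent one, despite your untreated control, dose response and standards.

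Borrow the electrophysiologist's control and leave out the protein: purify empty-vector medium identically, and hold it, your sample and plain buffer at pH 2.5 for an hour before neutralizing. Like the chemist, also measure your component specifically. Assay below saturation with and without the antagonist GASP1 at 100 nM, convert to concentrations, and claim only the difference. What survives should resemble the mock. Then omit acid and ask whether reporter cells expressing TLL2, the activating protease, release GASP1-sensitive activity from your mutant.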